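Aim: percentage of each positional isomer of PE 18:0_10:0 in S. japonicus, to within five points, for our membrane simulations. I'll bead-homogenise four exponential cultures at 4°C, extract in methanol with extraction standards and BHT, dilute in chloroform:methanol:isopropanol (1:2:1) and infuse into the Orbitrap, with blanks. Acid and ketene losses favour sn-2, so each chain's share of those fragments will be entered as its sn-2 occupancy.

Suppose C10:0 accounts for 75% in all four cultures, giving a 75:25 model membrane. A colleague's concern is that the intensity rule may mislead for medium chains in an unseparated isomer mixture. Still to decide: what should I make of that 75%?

Acid and ketene losses favour sn-2, but they also occur at sn-1. A single pure isomer therefore gives losses of both chains, and a chain's share of those fragments is not its sn-2 occupancy. The rule can identify the dominant isomer, but percentages require knowing how strong the preference is.

To see whether this matters within five points, suppose the sn-2 chain supplies a fraction p of the losses, regardless of length. If x is the fraction with C10:0 at sn-2, the observed share is px + (1 − p)(1 − x). With an illustrative p of 0.90, a 75% share means about 81% occupancy. With 0.80 it means about 92%, and with 0.75 the sample is a single pure isomer. An ordinary threefold preference could thus account for the whole apparent minor component.

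My colleague's concern adds to this. Chains differing by eight carbons need not leave equally readily, so the two isomers may have different preferences, which also depend on collision energy. Agreement among four cultures shows reproducibility, but all four share the same bias. Neither the blanks nor ordinary extraction standards calibrate it.

The 75% suggests that PE 18:0/10:0, with C10:0 at sn-2, predominates. It does not establish a 75:25 mixture, and that model could assign a quarter of this lipid to an isomer that is barely present.

Before fixing the composition, I will obtain both synthetic isomers with verified positional purity, run them alone and in known mixtures under identical infusion and fragmentation settings, and read the cultures against that curve. If standards are unavailable, phospholipase A2 digestion with prompt quantification of the resulting lyso-PEs is an alternative, after isolating this PE species. Any simulations started meanwhile should cover several provisional compositions, including 100% sn-2 C10:0.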